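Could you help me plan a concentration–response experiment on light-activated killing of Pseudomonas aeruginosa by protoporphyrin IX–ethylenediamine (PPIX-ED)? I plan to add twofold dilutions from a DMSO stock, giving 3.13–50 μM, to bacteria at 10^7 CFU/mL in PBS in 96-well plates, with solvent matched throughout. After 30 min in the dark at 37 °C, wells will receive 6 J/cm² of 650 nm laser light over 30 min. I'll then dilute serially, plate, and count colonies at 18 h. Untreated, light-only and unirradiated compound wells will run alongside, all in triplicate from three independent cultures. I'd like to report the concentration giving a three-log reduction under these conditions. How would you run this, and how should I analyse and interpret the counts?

Run it as planned, and report the lowest tested starting concentration that gives at least a three-log reduction at 6 J/cm² of 650 nm light.

Check that the irradiance at the plate is about 3.3 mW/cm² across all exposed wells. Keep well volumes equal and DMSO at about 1% or less, work in dim light, and hold the dark controls on a wrapped plate at the same temperature. Mix and dilute promptly after exposure, then plate 100 µL from undiluted through 10⁻⁵. Your target is about 10⁴ CFU/mL, or 100 colonies from the tenfold dilution, so it is easily countable.

Average the technical triplicates within each culture, then subtract log₁₀ treated CFU/mL from log₁₀ of that culture's solvent-matched untreated control. Plot the three cultures' reductions, with their mean and SD, against log concentration. Report empty plates as below the detection limit, which is 10 CFU/mL for 100 µL plated undiluted. If two concentrations bracket three logs, you can also interpolate a crossing for each culture. Otherwise, report ≤3.13 or >50 µM. Little loss in both the light-only and dark compound wells would show that killing requires compound and light together.

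Porphyrins can bleach during illumination, so might the nominal concentration understate potency? That would matter if you wanted killing per intact molecule, or were extrapolating to another light dose. You are asking how much compound must be added to achieve a given kill under one fixed exposure. Any bleaching is part of that treatment and is already reflected in the counts, so no correction is needed. State the concentration alongside the inoculum, buffer, preincubation time, irradiance and fluence.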